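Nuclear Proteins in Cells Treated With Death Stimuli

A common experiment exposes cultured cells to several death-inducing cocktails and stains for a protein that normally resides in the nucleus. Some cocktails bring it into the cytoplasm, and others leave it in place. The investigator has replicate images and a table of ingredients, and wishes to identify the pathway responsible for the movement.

Crediting whatever the effective cocktails share overstates regulation, because selective and nonspecific release look alike. TNF plus Smac mimetic releases RARγ while RARα stays nuclear, whereas TNF plus cycloheximide and z-VAD releases both. Staining RARγ alone hides this difference. The example rests largely on representative images from different cell types, so establish the pattern in your own system.

Under every cocktail, image a second nuclear protein of similar size, preferably a paralog that does not share the suspected regulation. Avoid histones and lamins, which leaky nuclei can retain. Match cells, labeling and timing, and sample before rupture. Compute C/(C+N) from background-subtracted, integrated cytoplasmic (C) and nuclear (N) intensities, compare with untreated variation, and confirm by fractionation.

Movement of the target alone shows selectivity relative to the comparator, for that cocktail only. Movement of both is not target-specific, though demonstrating leakage requires a direct test such as an inert nuclear reporter. Pursue pathways for the selective cases, using single ingredients, then inhibitors and genetics. Test function separately by depletion and rescue with a cytoplasm-restricted mutant.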